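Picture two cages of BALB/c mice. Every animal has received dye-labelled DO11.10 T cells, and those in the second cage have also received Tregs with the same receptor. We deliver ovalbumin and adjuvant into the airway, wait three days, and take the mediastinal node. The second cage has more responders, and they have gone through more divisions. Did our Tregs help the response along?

You can't tell yet, because you have only met the cells that stayed. Ordinarily, divided responders move out. Tregs that recognize the antigen appear to hold them back, which can crowd the node even while division is being restrained.

So take mice from each group on days 3, 4 and 5. Count the responders in node, spleen and lung, and lay their dye profiles side by side. A crowded node beside a sparse spleen and lung points to retention. Fewer divisions and fewer cells throughout, with survival unchanged, point to reduced proliferation.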